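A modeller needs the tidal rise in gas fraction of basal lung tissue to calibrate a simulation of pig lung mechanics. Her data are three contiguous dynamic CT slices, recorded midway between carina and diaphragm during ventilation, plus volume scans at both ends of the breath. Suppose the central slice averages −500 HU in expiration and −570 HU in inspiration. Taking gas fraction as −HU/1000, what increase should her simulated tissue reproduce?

Let z measure distance cranially from the scan plane, and let E(z) and I(z) be expiratory and inspiratory density. The scanner reports I(0) − E(0).

Inspiration carries the original tissue a distance d caudally, so its own change is I(−d) − E(0). Over a few millimetres, I(−d) ≈ I(0) − g × d, where g is the local slope. Hence:

Tissue change ≈ observed change − g × d.

Only the local slope enters, whatever the apex-to-base pattern. Just above a pig's diaphragm, density climbs towards the hila at about 3 HU/mm. Thus g is positive, incoming tissue is denser, and the observed fall is conservative.

Obtain g by regressing inspiratory density on position across the dynamic slices, consistently excluding large vessels and bronchi. Obtain d by deformably registering the volumes and inspecting the alignment. If g = 3 HU/mm and d = 5 mm, −70 HU becomes −85 HU, and her target rises from 0.070 to 0.085.

Laboratories report mixed results, and this estimate lacks direct validation, so she should test it by comparing tracked-tissue and fixed-plane changes in her volumes.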